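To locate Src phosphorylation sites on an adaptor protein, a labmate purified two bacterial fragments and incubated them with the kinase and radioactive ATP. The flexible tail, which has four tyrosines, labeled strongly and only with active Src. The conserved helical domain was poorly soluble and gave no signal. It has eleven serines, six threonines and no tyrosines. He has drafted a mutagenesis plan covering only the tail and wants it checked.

Most people would mutate the labeled fragment first, and here that is right. A poorly soluble negative deserves retesting as shorter pieces when misfolding could be hiding candidate sites. Src phosphorylates tyrosine, however, and this domain has none to hide. He should replace the tail's tyrosines with phenylalanine, singly and together, and compare background-subtracted labeling per mole with wild-type and tag-only controls. He can then confirm the sites in protein from cells and test the conserved ones for function. The helical domain needs no further constructs.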